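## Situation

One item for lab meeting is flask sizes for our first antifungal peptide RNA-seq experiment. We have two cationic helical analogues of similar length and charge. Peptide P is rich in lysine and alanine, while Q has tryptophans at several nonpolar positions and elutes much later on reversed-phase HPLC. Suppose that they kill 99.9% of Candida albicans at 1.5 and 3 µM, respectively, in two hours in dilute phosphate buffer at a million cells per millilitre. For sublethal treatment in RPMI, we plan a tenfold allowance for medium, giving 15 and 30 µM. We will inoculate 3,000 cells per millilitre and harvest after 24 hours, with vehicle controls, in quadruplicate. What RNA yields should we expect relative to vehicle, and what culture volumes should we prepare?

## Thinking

The yields depend on whether a tenfold allowance leaves both peptides sublethal. Such an allowance assumes that medium weakens them equally and that the cell burden is comparable, so each assumption needs checking.

Dilute phosphate favours electrostatic binding to the yeast surface. RPMI has roughly physiological salt, including calcium and magnesium, which weakens that attraction. P has little hydrophobicity to fall back on and could lose far more than tenfold in potency. Q's tryptophans and late elution suggest membrane insertion that tolerates salt much better. Their ranking in buffer could therefore reverse, with the more resilient peptide receiving twice the dose.

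The inoculum also falls about 330-fold. At ten times the concentration, each cell has about 3,300 times as much peptide available as in the killing assay. That matters little if P barely binds, but it removes any protection from Q that came from cells soaking it up. A 99.9% kill would leave only three cells per millilitre.

Could something rescue the Q cultures? No serum is specified, so albumin binding cannot be counted on. Adsorption to plastic is unlikely to remove most of a 30 µM dose, and so few cells would secrete little protease during the first hours. Survivors could regrow, but their RNA at 24 hours would describe recovery after killing. The same long incubation would let mildly inhibited P cultures catch up as vehicle growth slows.

The working prediction is that P will yield about as much RNA as vehicle, while Q will yield almost none and may sterilize the culture. The direction is fairly likely, although its size cannot be calculated from buffer data. Larger flasks would not repair either outcome.

Provisionally, every replicate should be 25 mL in a 125 mL flask, which should give ample RNA from a grown culture. Before those are inoculated, each peptide should be titrated in RPMI at 3,000 cells per millilitre, extending well below 30 µM for Q and above 15 µM for P, to select doses giving similar, modest reductions in 24-hour biomass.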